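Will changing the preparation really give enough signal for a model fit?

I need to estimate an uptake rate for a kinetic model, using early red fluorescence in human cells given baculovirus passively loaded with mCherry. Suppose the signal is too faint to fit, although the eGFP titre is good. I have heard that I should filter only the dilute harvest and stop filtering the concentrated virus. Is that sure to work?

It reliably avoids the loss caused by the final filter, though the quality of your fit also depends on dose and sampling. Putting concentrated, mCherry-loaded baculovirus through a filter severely reduces protein delivery and scarcely changes the titre. Unfiltered concentrate delivers protein much better. The filter may shear envelopes and release cargo, or it may trap cargo-rich material that adds little to titre, but leaving it out works in either case.

Start from a fresh harvest. Spin out debris at 4,000 × g for 10 minutes, filter the supernatant through 0.45 µm PVDF, and collect the virus at 80,000 × g for 90 minutes. Use 1 mL of ice-cold sterile PBS, pH 7.4, to resuspend the pellet from every 35–38 mL. Handle it aseptically, since you are giving up the last barrier against contamination.

Rate the stock by flow cytometry for mCherry at 4–8 hours as well as eGFP at 24 hours, because green reports only gene delivery. Run the whole time course with the new, unfiltered concentrate, and fit your uptake rate to its early red readings.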